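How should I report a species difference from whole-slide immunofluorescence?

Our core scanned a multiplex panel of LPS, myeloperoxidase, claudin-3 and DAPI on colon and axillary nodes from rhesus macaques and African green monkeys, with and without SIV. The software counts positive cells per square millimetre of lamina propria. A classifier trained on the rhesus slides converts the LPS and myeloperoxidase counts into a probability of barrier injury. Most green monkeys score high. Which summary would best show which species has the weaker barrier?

Reporting those probabilities would probably label healthy green monkeys as injured. Your classifier learned from rhesus, whose healthy colon has almost no myeloperoxidase-positive cells. Uninfected green monkeys can match some chronically infected rhesus on both markers while keeping an unbroken epithelium. Fluorescent cell counts reflect uptake, retention and resident cells just as chromogenic stains do.

Go back to the counts and plot each infected group against uninfected animals of its own species, showing every animal. Next, trace three or four long stretches in the claudin-3 channel and compute 100 × damaged length / total length. Then quantify LPS in the axillary nodes, using chronically infected rhesus as the positive control. Confirm with an anti-E. coli stain and, if you have plasma, with LPS, soluble CD14 and intestinal fatty acid-binding protein.

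Report barrier failure where counts rise, the lining breaks and microbial products reach the node. High, steady counts without the other two findings indicate containment. The green monkey baseline rests on limited evidence, so check it in your own uninfected animals.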